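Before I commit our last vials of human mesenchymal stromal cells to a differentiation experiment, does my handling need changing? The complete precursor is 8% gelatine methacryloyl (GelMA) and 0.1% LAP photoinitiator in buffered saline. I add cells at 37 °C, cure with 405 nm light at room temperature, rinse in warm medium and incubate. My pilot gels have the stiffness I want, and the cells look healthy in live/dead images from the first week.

Your handling can stay as it is. Warm processing becomes dangerous when a precursor includes a small toxic comonomer such as dimethylacrylamide. Most of that compound can remain free after a brief cure, and it harms warm cells much more than cold ones. Such gels should be cured and washed at about 4 °C before incubation.

Your precursor contains only GelMA, LAP and saline. The polymerisable groups are attached to gelatine chains, so there is no small comonomer to clear before warming.

Harvest the cells just before use, mix them into the warm solution and cast promptly. Apply the light dose from your pilot, rinse in warm medium and return the gels to the incubator. Keep the interval between casting and illumination steady, since cooling before curing can stiffen GelMA at this concentration. Adding a refrigeration step would mean remeasuring the mechanics, possibly with no gain in survival.

Reserve a few gels for viability and spreading on days 0, 1 and 7, and proceed with differentiation.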